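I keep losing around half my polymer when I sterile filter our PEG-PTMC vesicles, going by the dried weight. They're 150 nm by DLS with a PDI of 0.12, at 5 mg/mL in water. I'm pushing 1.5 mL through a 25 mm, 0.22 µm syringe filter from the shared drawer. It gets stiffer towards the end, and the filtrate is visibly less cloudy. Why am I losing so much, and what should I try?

The rising pressure suggests that vesicles are clogging the membrane, since a 150 nm average leaves a tail close to the pore size. Adsorption may add to this, especially on nylon or mixed cellulose ester. A 25 mm filter can also retain 0.1 mL or more, though that wouldn't reduce cloudiness.

Try a sterile, low-binding PES or hydrophilic PVDF filter. Rinse it with water, dilute to 1 mg/mL, push slowly and chase with 0.5 mL of sterile water. Compare total dried mass, and run DLS before and after, since a smaller filtrate size points to sieving.

If it still clogs, extrude 11 to 21 times through 100 nm polycarbonate first, accepting somewhat smaller vesicles. If the size must stay, assemble them aseptically from sterile-filtered solutions.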